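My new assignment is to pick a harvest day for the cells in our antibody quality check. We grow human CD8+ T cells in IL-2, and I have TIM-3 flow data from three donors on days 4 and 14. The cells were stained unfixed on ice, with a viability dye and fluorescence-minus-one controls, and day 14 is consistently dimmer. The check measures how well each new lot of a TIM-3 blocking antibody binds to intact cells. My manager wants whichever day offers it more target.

The detail that matters is that our check measures binding to intact cells. The blocking antibody will meet only the TIM-3 on the outer membrane, which is exactly the pool these files describe.

I would hesitate if I had been asked which cells contain more TIM-3. After two weeks in IL-2, effectors can keep much of the protein internally, and a fading surface stain can conceal a growing total. That question would call for permeabilized samples alongside the surface ones. Here, though, protein inside the cell offers our antibody no binding sites, so measuring it could not change my choice.

I'll do the ordinary analysis, then. After confirming that the stain was saturating and the instrument settings matched, I'll gate on live CD8+ singlets, subtract the control median from each stained median and compare the two days within each donor. Provided day 4 remains brighter after subtraction, I'll recommend day 4. I'll label the plot "surface TIM-3" and send it this afternoon, with no further staining needed.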